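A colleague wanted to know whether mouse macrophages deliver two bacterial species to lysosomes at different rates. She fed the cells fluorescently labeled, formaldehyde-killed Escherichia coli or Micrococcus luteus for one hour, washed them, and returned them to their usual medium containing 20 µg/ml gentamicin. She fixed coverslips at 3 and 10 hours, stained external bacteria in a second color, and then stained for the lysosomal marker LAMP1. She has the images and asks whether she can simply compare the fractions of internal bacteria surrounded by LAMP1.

A hasty verdict would blame any species difference on gentamicin and send her back to repeat a sound experiment. That concern belongs to assays of live intracellular bacteria. Over several hours, macrophages pinocytose enough aminoglycoside that colony counts can fall, particularly for the more sensitive species. Her bacteria were dead before they met the cells, and she is measuring their location. Gentamicin cannot kill either preparation further, so she can keep her medium and analyze the images as intended.

1. Code the image files so that the person scoring them does not see the sample labels or time points.
2. Check that the monolayers are intact and similar in density. Apply the same rules for excluding damaged cells and unfocused fields throughout.
3. Identify labeled bacteria within cell boundaries, and exclude those carrying the external stain. Particles stuck to the surface have had no opportunity to reach a lysosome.
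4. Set one criterion for a surrounding ring of LAMP1, using staining controls to define background. Decide beforehand how to count clusters, since Micrococcus cells often remain joined.
5. For each coverslip, calculate 100 × LAMP1-positive internal bacteria / all internal bacteria scored. Record the number of bacteria per macrophage as well, so that unequal loading is visible.
6. Average the coverslips within each independent experiment, then compare species at each time. Treat the experiments as the replicates, because bacteria on the same coverslip share their conditions.
7. Report the differences with confidence intervals, describing the outcome as delivery of killed bacteria to LAMP1-positive compartments.

Her proposed comparison is appropriate for the times she sampled. She needs neither an antibiotic-free repeat nor supernatant cultures, since these particles cannot grow inside or outside the cells.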